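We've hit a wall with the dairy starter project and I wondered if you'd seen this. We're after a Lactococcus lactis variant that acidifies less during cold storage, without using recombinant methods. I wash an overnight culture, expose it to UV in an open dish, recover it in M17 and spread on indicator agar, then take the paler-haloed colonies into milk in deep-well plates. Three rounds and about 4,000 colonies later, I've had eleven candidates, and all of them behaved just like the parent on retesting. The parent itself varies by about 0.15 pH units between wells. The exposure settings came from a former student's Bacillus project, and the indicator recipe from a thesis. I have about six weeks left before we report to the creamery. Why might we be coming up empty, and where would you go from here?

My best bet is that your screen measures the wrong trait, and the eleven candidates were noise. There are three likely problems.

1. Halos report acid production during warm growth and vary with colony size and agar depth. You want normal fermentation followed by little acidification in the cold, so screen for that directly.
2. Your well variation could hide a useful improvement. Use one milk batch, equal inocula and sealed plates, and measure each well's pH drop during storage.
3. The Bacillus UV settings may barely touch Lactococcus or kill nearly all of it. Run a kill curve in a thin layer of saline at an OD600 near 0.1, aiming for 1 to 10% survival, and recover in the dark. A roughly tenfold rise in rifampicin-resistant colonies, on test plates only, would confirm mutagenesis.

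With six weeks left, I would add a selection, since 4,000 colonies is few for a rare trait.

1. In week one, calibrate the UV and run a parent-only milk plate, aiming for a standard deviation near 0.05 pH units. These two checks show whether mutagenesis, measurement or both need fixing.
2. In week two, plate treated and untreated cultures on M17 with neomycin at one, two and four times the inhibitory concentration. Some resistant mutants have reduced membrane ATPase activity and stop acidifying earlier. Ask the creamery first whether this resistance is acceptable.
3. In weeks three and four, ferment 100 to 200 purified clones in triplicate, with parent wells scattered throughout. Discard slow fermenters, then store the rest for seven days at 10 to 12°C to amplify differences.
4. In weeks five and six, test the best five in bottles at the real storage temperature, checking lactose use and milk clotting because the relevant plasmids are easily lost.

If neomycin is unacceptable, replica plate for colonies that grow poorly at pH 5. Test some existing dairy strains alongside as a fallback for the report.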